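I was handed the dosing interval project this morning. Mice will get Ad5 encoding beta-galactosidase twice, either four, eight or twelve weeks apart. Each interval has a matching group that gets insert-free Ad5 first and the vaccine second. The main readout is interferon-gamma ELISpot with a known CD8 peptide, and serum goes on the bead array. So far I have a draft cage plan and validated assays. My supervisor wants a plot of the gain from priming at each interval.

What should zero gain mean on that plot? It should mean doing as well as a mouse vaccinated once. These controls will already have met Ad5, which usually blunts or wipes out CD8 and antibody responses to whatever it encodes next. A single exposure can be enough to lower CD8 responses. I could plot a large gain that mostly reflects weakened controls, and if the weakening changes with time, I could pick the wrong interval too.

So each interval needs a buffer-then-vaccine group as its main reference, matched for vaccine dose, route and dates. I'll keep buffer-only mice for background. With mean log responses, I'll plot primed minus buffer-first. Underneath I'll show empty-first minus buffer-first, with two-sided confidence intervals, to reveal what the vector does by itself. Anti-Ad5 antibodies will confirm exposure.

Spots and beads need separate calculations, as would any later protection readout. With Friend virus antigens, antibodies can inexplicably climb while CD8 priming disappears. Labs disagree even on similar schedules, so I'll expect suppression but check its direction in our mice.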